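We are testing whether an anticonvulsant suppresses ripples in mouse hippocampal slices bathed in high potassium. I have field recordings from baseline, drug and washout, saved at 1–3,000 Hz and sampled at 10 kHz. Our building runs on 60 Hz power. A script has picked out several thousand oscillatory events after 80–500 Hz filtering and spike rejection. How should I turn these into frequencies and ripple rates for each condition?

Most people take the largest spectral peak of each filtered event, but that gives an apparently in-band answer even when the real peak lies lower. Brief gamma bursts are spectrally wide enough to trip the detector, and they survive spike rejection. If your drug slowed bursts from 100 to 70 Hz, you could go on scoring them as ripples. You need the wideband signal and a wider search.

First deal with the 60 Hz hum, preferably by fitting and subtracting it, since a broad notch would distort the region of interest.

Next, extract a second of wideband signal centered on each event. The filtered version supplies only timing, from its Hilbert envelope. Run a Stockwell transform on the wideband piece, meaning a moving Fourier analysis whose Gaussian window has a standard deviation of one period at each frequency. At the envelope's crest, find the high-frequency power peak from 60 to 500 Hz. Treat peaks beyond 500 Hz as possible artifacts.

Then establish that the peak stands apart from slower activity. The lowest power between 40 Hz and the peak must be less than 80% of peak power. The peak must also exceed 50% of the nearest local maximum below that dip. Both conditions should hold while the envelope is above half height. These values are only lightly validated, so calibrate them by eye on your slices and power scale.

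Score events under 80 Hz as gamma, those from 80 to under 250 Hz as ripples, and those at 250–500 Hz as fast ripples, noting any second peaks. Give all three rates per electrode and condition, which helps separate slowing from suppression.

Before comparing conditions, draw a frequency histogram for each slice. A cliff at the floor calls for lower peak and trough limits, if residual hum permits. Settle borderline cases by timing the raw cycles.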